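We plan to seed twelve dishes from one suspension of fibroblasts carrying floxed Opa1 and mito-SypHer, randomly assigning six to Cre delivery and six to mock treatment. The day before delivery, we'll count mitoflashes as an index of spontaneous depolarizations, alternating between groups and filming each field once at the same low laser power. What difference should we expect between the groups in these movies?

Light-induced events are the familiar worry, but identical, gentle exposures won't favour either group.

The design does resemble a risky one, in which a mutant is judged by a secondary response that the mutation might itself disable. Flashes are pH responses to depolarization, and cells without OPA1 can stop flashing while depolarizing normally. Laboratories disagree on this, so comparisons involving actual knockouts need checking with concurrent TMRM, scoring both the drops and the proportion that flash.

For that bias to arise, though, something must already have been done to one group. You are filming before Cre arrives, when all twelve dishes hold the same cells with Opa1 intact. Assignment to a group cannot alter their pH response.

Expect equal flash rates, within dish-to-dish scatter. Count SypHer flashes as planned, using a common threshold, and report them per cell per minute, with the dish as your replicate.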